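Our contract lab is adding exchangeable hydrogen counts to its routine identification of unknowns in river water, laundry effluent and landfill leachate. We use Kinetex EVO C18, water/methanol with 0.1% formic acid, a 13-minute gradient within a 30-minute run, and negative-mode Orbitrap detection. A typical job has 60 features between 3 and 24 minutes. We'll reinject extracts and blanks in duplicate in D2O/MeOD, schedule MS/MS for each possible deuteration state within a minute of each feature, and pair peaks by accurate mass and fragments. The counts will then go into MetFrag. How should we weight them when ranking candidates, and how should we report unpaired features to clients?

How you treat an unpaired feature depends on whether the instrument had a fair chance to find it. Your gradient lasts 13 minutes, yet features run to 24, so the later ones presumably elute during the high-methanol hold. A gradient compresses small retention differences, whereas in a hold they grow with time on the column. Deuterated solvents can alter both partitioning and ionisation, so late compounds, plausibly including laundry surfactants, could move beyond your one-minute window. I am unsure how far, but duplicates would miss them identically.

Simply widening the windows would strain the available scan time. Sixty features with six states each already average about 35 concurrent targets, or a cycle of several seconds, with worse crowding where peaks cluster. Most of those scans would be spent on states that are absent.

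Deuterium supply is a smaller concern. Ordinary formic acid at 0.1% contributes well under 1% of the exchangeable hydrogen, and the mobile phase overwhelms a small injection. Some back-exchange in the source or slow exchange at carbon could still blur a count. Deprotonation also removes one labelled site, so an unshifted sulfonate can be a correct pair, and the neutral count for a deprotonated ion is normally the shift plus one. Counts will separate functional group isomers but rarely positional ones.

I would use the first deuterated injection for full scans, searching every plausible state across the whole run, then target only the observed masses and retention times in the second, which also replicates the mass shift. In MetFrag, treat a fragment-confirmed count as a soft score, starting at perhaps half the fragmentation weight, which is a judgement rather than a calibrated value. Give it no weight when the pairing or isotope pattern is ambiguous. Report remaining unpaired features as “exchangeable hydrogen count not determined”, with the reason, retaining their original identification confidence and never entering them as zero.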